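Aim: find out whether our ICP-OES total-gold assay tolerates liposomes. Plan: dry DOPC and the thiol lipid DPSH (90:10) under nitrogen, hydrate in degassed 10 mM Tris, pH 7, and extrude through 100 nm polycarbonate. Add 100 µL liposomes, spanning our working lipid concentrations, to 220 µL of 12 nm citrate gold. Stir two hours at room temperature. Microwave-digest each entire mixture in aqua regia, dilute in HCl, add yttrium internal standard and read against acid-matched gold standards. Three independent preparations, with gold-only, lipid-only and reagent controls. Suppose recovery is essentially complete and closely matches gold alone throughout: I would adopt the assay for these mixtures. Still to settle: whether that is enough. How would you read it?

ICP-OES responds to light emitted by gold that reaches the plasma, regardless of its earlier chemical form. Liposomes could therefore mislead you by keeping gold out of the measured solution, changing its transport or excitation, or adding emission at the chosen wavelength.

The most obvious chemical concern is DPSH, whose thiol binds gold and could promote aggregation or settling. That would matter if you sampled an aliquot or a supernatant, but you digest each entire mixture. Microwave treatment in aqua regia should readily dissolve 12 nm particles and oxidize the thiols, and dilution in HCl keeps gold in solution as chloride complexes. Any appreciable lipid-dependent loss to vessel walls would show as a shortfall against gold alone.

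Residual carbon, phosphorus and salts could alter the background or sensitivity. The lipid-only and reagent controls show what is read when no gold is present, while yttrium and acid-matched standards handle most transport and plasma effects. Yttrium does not track gold perfectly, so enhancement could in principle conceal a loss. However, the two would have to cancel across your whole lipid range, which is unlikely. Essentially complete recovery also argues against a loss shared by the mixtures and the gold-only control.

You would get the same recovery if no gold had bound to the liposomes at all, so the result cannot demonstrate attachment. That does not weaken your conclusion, because you are asking only whether total gold can be measured in these mixtures, and you are testing them as you actually prepare them.

I would go ahead as planned and adopt the assay if the results are as you describe. I would be confident that the risk of meaningful lipid interference is low for this formulation over the concentrations tested.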